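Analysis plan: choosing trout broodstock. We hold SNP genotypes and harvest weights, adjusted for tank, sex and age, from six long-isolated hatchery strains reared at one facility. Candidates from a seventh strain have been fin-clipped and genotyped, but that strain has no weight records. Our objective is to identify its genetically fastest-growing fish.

Candidates will be ordered by genomic BLUP with a single fixed effect, the overall mean. Fitting strain as fixed tends to reduce accuracy inside an unseen strain, while fixed principal components, though often harmless, can fail severely. Because published experience is mixed, we will test both alternatives by withholding entire strains and calculating the correlation between predicted and recorded weight within each. We will report mean and worst losses, changing models only for consistent improvement. Random folds will not guide this choice, since retaining strain-mates in training conceals the damage.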